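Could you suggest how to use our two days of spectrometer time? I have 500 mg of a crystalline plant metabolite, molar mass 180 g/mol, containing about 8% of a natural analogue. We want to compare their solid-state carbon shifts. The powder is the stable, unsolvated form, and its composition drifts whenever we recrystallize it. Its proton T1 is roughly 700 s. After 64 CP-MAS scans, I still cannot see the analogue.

Two days would buy you fewer than 200 scans, so first ball-mill the powder dry with anhydrous CuCl2. Even without solvent, this paramagnetic treatment can reduce T1 to seconds or thereabouts and leave the crystal form intact. Reaching 2 s would improve sensitivity nearly twentyfold.

Take a diffraction pattern, then combine 250 mg with 3.0 mg of the salt, which is 1.6 mol%. Save the rest. Mill for 30 minutes at the full 30 Hz.

Run diffraction again. Extra reflections, displaced peaks or a halo mean you should start afresh with gentler milling.

Next, collect saturation recovery points spaced logarithmically over 0.01–30 s, plus a few at many minutes. If a slow fraction remains, use more copper or milling and recheck the pattern and linewidths. Acquire with a delay of 1.3 times the new T1.

The recipe has support from only one system, and your metabolite could react with copper. Compare the strong peaks with your existing spectrum, and verify any fitted populations by another technique.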